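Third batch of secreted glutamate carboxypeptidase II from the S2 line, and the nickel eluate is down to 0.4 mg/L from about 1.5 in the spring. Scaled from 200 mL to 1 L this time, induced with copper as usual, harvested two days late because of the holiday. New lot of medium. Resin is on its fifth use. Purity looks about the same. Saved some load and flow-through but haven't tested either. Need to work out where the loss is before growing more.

My first suspect is capture, since five times more copper-containing medium went over well-used resin. I'll blot the saved load, flow-through and eluate at equivalent volumes, with spring material if any remains, using anti-GCPII and anti-His.

1. If the flow-through is nearly as strong as the load and still tagged, binding failed. I'll dialyze it into Tris and NaCl at pH 8 and rebind on fresh resin, which may rescue this batch.
2. If the load is weak, I'll compare medium lots and normal versus late harvest in 30 mL cultures. If all do well, I'll improve aeration at 1 L. If none do, I'll thaw an earlier vial.
3. If GCPII is present but untagged, the late harvest probably allowed clipping, so I'll harvest on time and salvage this by ion exchange.

If it bound but never eluted, boiled beads will show it.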